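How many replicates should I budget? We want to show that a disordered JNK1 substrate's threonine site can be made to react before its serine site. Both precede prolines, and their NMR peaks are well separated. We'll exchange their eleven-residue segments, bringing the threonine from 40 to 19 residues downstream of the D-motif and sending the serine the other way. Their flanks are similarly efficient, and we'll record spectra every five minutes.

Peak overlap is the usual worry in comparing such rates, but your signals are resolved.

Before counting replicates, ask what your manipulation leaves unchanged. You are moving whole targets along a flexible leash. Wherever reactivity belongs mostly to the target itself, it travels with the target, and the ranking survives the move. Each of your segments takes its acceptor and flanks along, so expect the serine to stay ahead. More replicates would only establish more precisely that the reversal failed.

JNK1 is fairly indifferent to spacing from about 13 to 43 residues downstream, although it strongly disfavours upstream sites. Within that window the flanks and acceptor decide, and serine is the quicker acceptor. You can therefore change which position reacts first, but moving a threonine closer is unlikely to make it beat an equally well flanked serine. If threonine itself must lead, it needs more favourable flanks than the serine has.

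If you want the other sequence context to lead, leave the segments in place and exchange only the acceptors. Experience in other labs is mixed, so start with three pilot time courses each of the parent and that variant. Fit each site to p(t) = 1 − exp(−kt), check that the lead changes, and size the full experiment from the measured rate ratios and their scatter.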